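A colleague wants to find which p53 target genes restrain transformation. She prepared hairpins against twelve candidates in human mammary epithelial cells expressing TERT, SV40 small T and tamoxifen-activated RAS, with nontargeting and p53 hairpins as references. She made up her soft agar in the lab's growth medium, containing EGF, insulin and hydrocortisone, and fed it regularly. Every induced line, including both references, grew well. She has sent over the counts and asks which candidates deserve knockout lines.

Colony counts arise from both a cell's genotype and the conditions it meets in agar. With constant EGF, insulin and hydrocortisone, these cells can form colonies despite intact p53, perhaps because the stress that engages p53 is missing. If removing p53 itself adds little, these counts cannot reliably rank its targets. She should first separate her reference lines by delaying the supplements for three days.

1. Expand both references in complete medium without inducer, then wash them in supplement-free medium.
2. Plate in 0.35% agar over a 0.6% base. Include inducer in both layers and the overlay, and omit all three supplements from each through day 2.
3. Set up continuously supplemented and uninduced wells alongside.
4. On day 3, feed with inducer and the usual supplement concentrations. The equilibrated level is roughly feed concentration × feed volume ÷ total well volume, so match volumes across wells.
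5. Give complete medium and fresh inducer every two to three days, and count at about three weeks.
6. In parallel adherent cultures, confirm RAS induction without supplements and compare survival after withdrawal.
7. Choose the condition giving few nontargeting colonies and many p53 knockdown colonies. If controls stay high, look for serum or pituitary extract, confirm that p53 signaling works, and try longer withdrawal. If neither line grows, check viability and shorten it.

She should then repeat the candidate panel under that condition, with both references, and make knockouts of genes whose depletion reproducibly raises counts above the nontargeting control. Such hits restrain colony formation after transient deprivation, which may involve stress tolerance as well as anchorage independence.

The pilot matters because the evidence comes from one mammary system. Three days is a working duration, and the agar percentages, feeding intervals and endpoint are conventional starting points.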